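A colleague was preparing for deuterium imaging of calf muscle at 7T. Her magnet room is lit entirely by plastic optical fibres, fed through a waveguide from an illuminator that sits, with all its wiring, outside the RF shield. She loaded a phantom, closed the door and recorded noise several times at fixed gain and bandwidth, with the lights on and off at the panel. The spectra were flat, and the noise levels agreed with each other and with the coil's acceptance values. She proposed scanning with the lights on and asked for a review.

Her proposal is sound. Agreement between lights on and lights off can mislead when a magnet room contains electrical light fittings. Their drivers and power supplies may stay energised after the lamps go dark, adding the same interference to both recordings. In such a room, the reference has to be taken with the lighting circuit isolated at its breaker.

Here, however, the illuminator and all its wiring are outside the shield, and only plastic fibres enter. They carry light but provide no conducting path for radiofrequency noise. There are no lighting electronics inside to remain live, so arranging breaker isolation would add nothing useful to her check. The flat spectra and the match to the acceptance values also give no reason to search for another source.

She should go ahead with the lights at whatever level the volunteer finds comfortable. As usual, she should close the RF door, take a brief noise prescan with the leg in the coil, and acquire the calf data under those same conditions.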